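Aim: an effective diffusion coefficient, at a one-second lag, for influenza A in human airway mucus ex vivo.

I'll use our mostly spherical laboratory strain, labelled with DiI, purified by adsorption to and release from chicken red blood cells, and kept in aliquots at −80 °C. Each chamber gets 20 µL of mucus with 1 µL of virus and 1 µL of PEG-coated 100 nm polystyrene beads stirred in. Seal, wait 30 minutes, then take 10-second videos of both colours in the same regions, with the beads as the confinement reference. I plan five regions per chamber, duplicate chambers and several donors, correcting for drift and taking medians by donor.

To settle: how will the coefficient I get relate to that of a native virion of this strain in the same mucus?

My camera follows DiI, so I first have to ask whether each spot is a virion. Dye aggregates and labelled cell vesicles would look similar, and could give plausible slow tracks with no virus present. But adsorption to red cells and release selects for particles that bind sialic acid and then free themselves, which requires working haemagglutinin and neuraminidase. Most aggregates and vesicles should wash away. A little labelled red cell membrane could carry over, but it would need to supply a substantial share of tracks to move the median much, which seems unlikely. A virus-free preparation taken through the same steps should give nearly empty fields.

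Could the label or handling change how a real virion moves? Mobility depends on size and on how the surface proteins engage mucins. DiI sits in the envelope beneath spikes roughly 10–15 nm long, so it should barely affect either. Freezing could damage or clump some particles, but one thaw of an aliquot should leave most intact.

I also wonder about loosening the gel. Adding 2 µL to 20 µL lowers the solids by about 9%, which might speed particles by a few tens of percent at a rough estimate. That is small beside the severalfold differences likely between donors.

I therefore expect my coefficient to approximate that of a native virion of this strain in the same mucus, perhaps slightly high from dilution. I would report it as the two-dimensional mean squared displacement divided by 4τ at τ = 1 second, reflecting both confinement and binding at that lag.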